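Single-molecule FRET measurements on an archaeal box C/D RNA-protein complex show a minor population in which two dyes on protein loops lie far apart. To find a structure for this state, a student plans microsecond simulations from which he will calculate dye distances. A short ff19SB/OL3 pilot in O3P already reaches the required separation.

**Has he found the state?**

He cannot tell yet. This polarizable setup can disorganize proteins within hundreds of nanoseconds, which also separates dyes. He should inspect protein RMSD, loops, termini and metal sites for damage.

**Which simulations should supply the distances?**

He should use fixed-charge water, comparing ff19SB/OL3 in OPC against ff14SB/OL3 in SPC/E.

**Would 500 stable nanoseconds clear OPC?**

No. Limited evidence shows that interfaces and intricate RNA folds can fail later. He should track interface and tertiary contacts continuously and question any state that only one setup produces.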